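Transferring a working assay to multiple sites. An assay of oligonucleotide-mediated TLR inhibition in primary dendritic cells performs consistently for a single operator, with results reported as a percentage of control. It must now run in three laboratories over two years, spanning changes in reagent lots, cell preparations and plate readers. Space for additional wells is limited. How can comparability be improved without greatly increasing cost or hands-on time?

Put the same reference antagonist on every plate, from one centrally aliquoted batch, in duplicate or triplicate near its IC50. Percentage of control corrects for signal size but misses shifts in sensitivity, which a half-inhibited reference reveals. Keep unstimulated and agonist plus control oligonucleotide wells, and run a full reference curve only with new cell batches or lots. On those runs, also check that the control oligonucleotide matches vehicle on every readout, with and without agonist, since some controls stimulate or inhibit and so skew the percentages.

Buy two years' worth of agonist, oligonucleotides and serum where shelf life allows, and compare unavoidable new lots alongside the old on the same cells. Fix cell density, timing and a submaximal agonist dose in a short protocol. Have the original operator watch each site's first run, since unwritten habits often explain differences.

Convert readings to concentrations with a common cytokine standard, and include one well of pooled frozen supernatant on each detection plate. This handles most reader differences and separates detection drift from cell variation. Record absolute control responses too, because percentages can conceal a failing preparation.

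Before starting, have each site run shared cryopreserved cells and blinded samples three times, and set acceptance limits for viability, stimulation and reference inhibition. Chart those values centrally and repeat the exchange every six months. Use the reference to flag bad runs, since rescaling to a few wells adds noise, and balance experimental groups across sites. If space is tight, sacrifice a technical replicate of the test samples first.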